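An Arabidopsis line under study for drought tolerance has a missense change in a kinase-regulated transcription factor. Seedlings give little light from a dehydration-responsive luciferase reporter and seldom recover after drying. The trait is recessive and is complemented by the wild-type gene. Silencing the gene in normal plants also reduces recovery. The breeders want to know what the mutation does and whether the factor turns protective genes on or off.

Start with how a promoter could generate these readings. Let its output be B without the factor, R with a repressing form bound, and A with an activating form bound, where R < B < A. If signaling converts a fraction f of bound factor, a simple model gives

Output = fA + (1 − f)R.

Resting wild type can sit near B, and drying moves it toward A. A null stays at B. A protein that cannot convert stays at R. If survival requires output well above B, both mutants die, as do silenced plants. If normal protein displaces the altered one, both mutants are also recessive and complemented. The existing evidence therefore cannot separate them.

Removing the product can. Silence the gene in mutant and wild type, with empty-vector controls, and verify depletion. A locked repressor's output climbs from R toward B, whereas an inactive protein's stays put.

The model also dictates how to find normal function. Measure native targets in watered and dried nulls beside wild type, where lost induction reveals activation. Then remove the factor from a kinase null, where f is zero. Rising expression reveals repression.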